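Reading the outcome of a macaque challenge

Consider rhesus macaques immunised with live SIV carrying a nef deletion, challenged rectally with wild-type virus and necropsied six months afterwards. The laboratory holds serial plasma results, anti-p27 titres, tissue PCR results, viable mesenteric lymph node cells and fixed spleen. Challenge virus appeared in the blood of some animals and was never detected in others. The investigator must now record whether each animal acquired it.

Infection that is quickly suppressed may escape PCR yet leave protein or immune memory behind. Nef, which the vaccine lacks, serves as the marker for both.

Incubate node cells for about 14 hours with Nef peptides unique to the challenge virus (15-mers overlapping by 11, at 5 µg/ml), adding costimulation and a secretion inhibitor. Measure IFN-γ, TNF-α and IL-2 in CD4 and CD8 T cells. Subtract medium-only percentages and apply a 0.01% cutoff, raised for sparse events or higher control values. In parallel, stain spleen for wild-type Nef and score it blind against uninfected, vaccine-only and challenge-only tissue.

Keep three outcomes apart. Confirmed challenge viraemia is overt superinfection. Reproducible Nef responses, staining or trace challenge nucleic acid without viraemia indicate probable controlled or cleared infection. Uniformly valid negatives without an antibody boost give no evidence of infection, though they cannot prove sterilising immunity. Incomplete negatives are indeterminate.

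Validation is limited, so include vaccinated, unchallenged controls. The reasoning fails if the vaccine expresses the tested epitopes or repairs its deletion.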